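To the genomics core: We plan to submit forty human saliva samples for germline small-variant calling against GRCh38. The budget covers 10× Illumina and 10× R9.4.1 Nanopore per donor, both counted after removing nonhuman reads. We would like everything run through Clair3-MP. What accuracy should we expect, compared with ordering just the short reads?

Reply: Bacterial DNA is the familiar concern with saliva, but your depths already exclude it.

You are also mixing noisy evidence with cleaner evidence, which can do harm when the cleaner source would have settled the answer unaided. At 30× Illumina, conflicting alleles from 10× Nanopore can roughly triple the error, particularly affecting indels.

Your Illumina depth, however, is only 10×. Many heterozygous sites will have too few supporting reads, so even imperfect extra coverage rescues more calls than it spoils. Below roughly 15× Illumina, joint calling is the right choice, and you can expect something like half the overall error of short reads alone. Results vary between labs, so check that figure against the truth sample in our standard run report. We'll run Clair3-MP as requested.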